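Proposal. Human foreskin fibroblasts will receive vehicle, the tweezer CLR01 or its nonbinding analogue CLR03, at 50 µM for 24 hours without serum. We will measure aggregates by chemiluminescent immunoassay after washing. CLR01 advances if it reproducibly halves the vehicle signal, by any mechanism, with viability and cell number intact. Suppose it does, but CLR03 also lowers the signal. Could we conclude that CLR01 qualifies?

Review. Compound fluorescence is no concern with a chemiluminescent readout. A negative control that moves with the treatment is more arresting, because using it as the baseline makes a real effect look small. That movement is plausible here, since CLR03 reduces viability above about 16.7 µM in these conditions, whereas CLR01 is tolerated at 50 µM.

To distort the decision, however, the CLR03 value must enter the calculation. Your criterion uses only CLR01 and vehicle, and makes no claim about binding. Damage in the analogue's wells can change neither number. On the supposed result, CLR01 qualifies, so run the experiment and apply the criterion as proposed.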